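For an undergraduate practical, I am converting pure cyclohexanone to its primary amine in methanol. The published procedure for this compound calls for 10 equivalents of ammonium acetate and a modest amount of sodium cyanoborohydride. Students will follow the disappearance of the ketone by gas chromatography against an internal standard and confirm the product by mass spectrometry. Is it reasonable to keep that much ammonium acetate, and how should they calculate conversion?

Keep the published excess, which favors the primary amine over the secondary amine. Dose bracketing matters when labeling natural organic matter, where too much reagent can suppress the nitrogen signal and make ketones seem scarce. You have one pure compound, an established procedure and a direct measurement of remaining ketone, so that concern does not apply.

Have students divide the ketone peak area by the internal standard area, then calculate conversion as one minus the final ratio over the initial ratio. Do the workup in a fume hood, since acid can release hydrogen cyanide.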